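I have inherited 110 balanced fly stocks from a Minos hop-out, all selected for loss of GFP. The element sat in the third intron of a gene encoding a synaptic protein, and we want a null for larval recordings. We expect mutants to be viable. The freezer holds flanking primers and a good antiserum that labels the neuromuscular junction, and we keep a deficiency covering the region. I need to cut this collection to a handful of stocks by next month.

I should stain all 110 stocks before throwing any away. Sorting by band size is tempting, but a Minos line can lose its protein with the element fully gone and every exon intact. A few bases missing kilobases away would escape my primers, and viability won't help. The precedent is a single allele, so only staining will tell me whether I have any.

First I'll check that the signal disappears in deficiency homozygous embryos. Then I'll process excision-over-deficiency animals with matched positive and null controls, avoiding saturation. With S as mean intensity minus same-image background, residual signal is (S_line − S_null)/(S_control − S_null). Scatter among controls sets my cutoff.

Reproducibly dim stocks go into complementation tests, scored for staining and recordings against heterozygous controls, followed by cDNA rescue. Then I'll sequence the whole locus, including introns, alongside the parental chromosome and a precise excision. That control must stain and record normally, since a normal band cannot qualify it.

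A blank junction could still mean a strong hypomorph, so key recordings need an independent allele.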